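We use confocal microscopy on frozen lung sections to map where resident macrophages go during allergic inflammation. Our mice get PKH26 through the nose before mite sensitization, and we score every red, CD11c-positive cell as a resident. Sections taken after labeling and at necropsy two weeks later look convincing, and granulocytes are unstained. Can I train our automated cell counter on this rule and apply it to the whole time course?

Test the rule on lungs taken during the challenges first. Dendritic cells also express CD11c and can pick up the dye for a short period in allergen-exposed animals. Your software would call them relocated residents. Early, late and saline sections can all miss this, and unstained granulocytes or monocytes do not exclude it.

Section three or four labeled, exposed mice a day after the first challenge, and more around the last. Image labeled saline lungs with identical settings, and set the red threshold on inflamed lung that never received dye. Add CD68, or CD64 and MerTK, and classify cells with the red channel hidden. Then reveal it and tally the number and proportion of positive dendritic cells. If these exceed controls, see whether your map holds after stricter exclusion, and stop equating red with resident.

Score alveolar and interstitial macrophages separately at baseline, since interstitial labeling need not mean a bad instillation. Support for all this comes from flow cytometry in one model, so establish the extent in your own sections.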